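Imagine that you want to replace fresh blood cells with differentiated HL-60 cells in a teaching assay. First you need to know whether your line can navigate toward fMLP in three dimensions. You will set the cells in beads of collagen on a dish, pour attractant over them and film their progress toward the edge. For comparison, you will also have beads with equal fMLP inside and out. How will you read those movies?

Most of you would subtract the comparison beads. But primary human neutrophils edge outward in collagen droplets even under equal attractant. You should check whether HL-60 cells do too, because subtracting that movement could hide a weak response.

So make two more kinds of bead from the same cells, one without fMLP and one with the same dose only inside. Film all four identically for 20 minutes after adding medium. Compare the uniform and untreated beads for speed, and report uniform drift on its own. Judge direction against the untreated and reversed beads. Inward movement is telling because an outward bias cannot generate it, though expect a less distinct reversal with fMLP than with IL-8.

Is this guaranteed to give a better answer? No. It is workable, but it has not been shown to be more accurate. The drift could be true chemotaxis following adsorption to collagen, or a gradient-free bias that you ought to subtract.

Unless the drift is consistently negligible, show both subtractions, uniform and untreated. When they disagree about chemotaxis, claim it only if reversed beads consistently send cells inward. Otherwise, write "unresolved."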